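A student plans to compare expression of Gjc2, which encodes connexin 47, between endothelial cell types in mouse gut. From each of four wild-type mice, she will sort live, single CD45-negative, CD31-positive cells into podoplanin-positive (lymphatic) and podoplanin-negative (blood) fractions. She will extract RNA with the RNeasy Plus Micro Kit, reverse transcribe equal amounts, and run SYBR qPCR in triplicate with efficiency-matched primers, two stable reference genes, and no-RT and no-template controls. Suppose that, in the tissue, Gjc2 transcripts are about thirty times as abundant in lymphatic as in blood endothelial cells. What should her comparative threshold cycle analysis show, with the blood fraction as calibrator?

I'll follow the cells from the gut to the plate, looking for anything that treats the fractions differently. First comes dissociation, presumably with warm collagenase. That induces stress genes and allows some RNA turnover, but both populations share the same tube, and I have no reason to think Gjc2 would shift selectively by anything approaching thirtyfold. The viability dye, antibodies and sorter are also unlikely to alter it much during a short, cold exposure.

The enzymes could also trim surface podoplanin, letting lymphatic cells slip into the blood gate. That matters more, because the calibrator has so little transcript. If 1% of its RNA were lymphatic, the ratio would fall from 30 to about 23, and at 3% it would be about 16. Podoplanin normally separates these populations well after collagenase, so I'd expect mild compression at most. Podoplanin-positive stromal cells and glia should be excluded by the CD31 and singlet gates. Measuring Prox1 in both fractions would show any meaningful spillover.

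Then I think about what comes through extraction. Gjc2's coding sequence lies in one exon, so genomic DNA could amplify, and SYBR would report primer dimers too. Either would inflate the weak blood signal. But the Plus kit has a DNA removal column, and her no-RT and no-template controls test these very problems. If they are negative or roughly five cycles later than the blood samples, they contribute only a few percent or less. Reverse transcription losses should be shared, and the reference genes correct for input.

So I expect her analysis to recover roughly the true difference. After normalisation, Gjc2 should cross threshold about five cycles earlier in the lymphatic fraction, giving a ΔΔCt near −4.9 and relative expression of about 30, with blood set to 1. Slight sorting impurity may bring that a little lower, and the blood values will be the noisier ones.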